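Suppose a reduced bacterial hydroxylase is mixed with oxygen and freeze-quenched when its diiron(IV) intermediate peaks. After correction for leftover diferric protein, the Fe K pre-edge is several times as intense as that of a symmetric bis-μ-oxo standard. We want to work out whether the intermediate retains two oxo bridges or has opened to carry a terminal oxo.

Area equals kΣf, a calibration constant times the summed oscillator strengths. The weak 1s→3d transitions gain strength through 3d–4p mixing, which short, uneven Fe–O bonds promote whether bridging or terminal. Hence distortion alone can give a closed core open-core intensity, roughly a fourfold gain. That factor has thin computational support, so recompute it for your ligands.

Since even calculated areas overlap, measure what differs. Two bridges hold the irons close, so use EXAFS to distinguish about 2.8–3.0 Å from 3.2 Å upward. The distortion makes the irons unlike, so test their Mössbauer equivalence. Distant, similar irons support an open core.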